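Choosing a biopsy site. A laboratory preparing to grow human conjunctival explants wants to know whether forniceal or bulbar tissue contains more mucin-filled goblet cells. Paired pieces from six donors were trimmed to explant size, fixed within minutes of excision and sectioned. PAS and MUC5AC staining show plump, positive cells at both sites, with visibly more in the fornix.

Counting the stained cells answers this question. Staining becomes misleading when it is used to claim continuing synthesis after days in culture, particularly on plastic in serum-free medium. Cells can then remain positive after their MUC5AC transcripts have disappeared, perhaps because they retain mucin made earlier. These pieces were fixed within minutes of excision, so their staining reflects what the tissue contained in the eye, which is exactly what the laboratory wants to compare.

Code the slides so that the observer does not know the site. Select well-oriented sections with intact epithelium, spaced far enough apart to avoid counting a cell twice. Sample fields systematically, since goblet cells cluster and choosing attractive fields inflates the result. Divide the number of positive cells by the length of basement membrane examined, and use adjacent sections to check that the two stains broadly agree.

Average the fields to obtain one density per site for each donor, then compare the six pairs. If the fornix is consistently higher, report it as the richer source of mucin-filled goblet cells.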